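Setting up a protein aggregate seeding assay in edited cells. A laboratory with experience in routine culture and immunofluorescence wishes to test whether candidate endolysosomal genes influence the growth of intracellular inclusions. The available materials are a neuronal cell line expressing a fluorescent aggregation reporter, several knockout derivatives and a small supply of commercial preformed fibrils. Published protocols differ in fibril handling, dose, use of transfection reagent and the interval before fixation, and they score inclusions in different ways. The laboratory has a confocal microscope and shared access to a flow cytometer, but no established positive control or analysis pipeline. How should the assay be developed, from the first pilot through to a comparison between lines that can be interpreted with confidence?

Establish reproducible seeding in the parental line first.

1. Freeze single-use fibril aliquots and sonicate each identically, following aerosol and decontamination precautions.
2. Pilot roughly 10, 50 and 250 nM monomer equivalent, fixing at 24, 48 and 72 hours. Include buffer and monomer negatives, with lipofected fibrils as the positive control.
3. Automate confocal scoring of inclusion-positive cells, inclusion area and cell number, fixing thresholds from controls. Flow cytometry is preferable for FRET reporters.
4. Measure early uptake of labelled fibrils, quenching surface fluorescence. Knockouts can internalise less, mimicking protection, but this varies, so check each line.
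5. Compare lines at a subsaturating dose in three independent, blinded experiments, matching density and reporter expression. If uptake differs, also compare at doses giving equal internal load.
6. Test both naked and lipofected fibrils. Effects confined to naked fibrils suggest altered uptake, trafficking or escape.
7. Confirm hits with independent clones and rescue, which may simply restore uptake, and use time-lapse imaging to separate initiation from growth.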